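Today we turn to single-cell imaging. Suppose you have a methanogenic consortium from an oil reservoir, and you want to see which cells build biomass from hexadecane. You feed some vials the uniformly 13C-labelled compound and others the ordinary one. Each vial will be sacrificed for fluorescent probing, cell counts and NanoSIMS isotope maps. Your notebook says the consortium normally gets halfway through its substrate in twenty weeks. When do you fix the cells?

Most of you will say week twenty, because heavy carbon slows reactions only slightly. Yet such consortia can fall many weeks behind on fully labelled hexadecane. You could end up imaging degraders that have hardly begun to grow, and counting them against a flourishing control.

So let methane decide. Subtract the methane in a substrate-free vial, divide by 12.25 times the moles of hexadecane supplied, and fix each treatment when its own value reaches one half. Budget forty weeks for the labelled set.

What if you cannot follow the gas? With three vials per treatment, fix controls at weeks 18, 20 and 23, and labelled vials at weeks 21, 28 and 34. Notice that the second series is both later and broader, while still catching a punctual culture. Read methane at sacrifice, and compare vials that got equally far. Once gas production has levelled off, an enriched cell may simply be a cross-feeder.

That spacing is an educated guess from few observations. Once you have a labelled methane curve, use that.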